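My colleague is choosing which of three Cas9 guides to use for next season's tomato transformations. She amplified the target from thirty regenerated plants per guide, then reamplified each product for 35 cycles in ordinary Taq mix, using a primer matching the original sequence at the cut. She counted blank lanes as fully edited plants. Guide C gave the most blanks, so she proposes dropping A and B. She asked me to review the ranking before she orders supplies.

These bands arise whenever Taq extends the primer, which at 1.5 mM MgCl₂ can happen despite small indels. Guide C may simply make larger deletions. For each primer pair, test wild type and sequenced one-base mutants across an annealing gradient and a magnesium titration. Annealing at 62–65 °C for 16–30 cycles can suffice, but experience varies between labs, so also check 0.8–1.0 mM MgCl₂ in 0.05 mM steps, starting from magnesium-free buffer. Choose conditions where wild type amplifies in three repeats and mutants stay blank. Then rescreen, sequence the candidates and rank again.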